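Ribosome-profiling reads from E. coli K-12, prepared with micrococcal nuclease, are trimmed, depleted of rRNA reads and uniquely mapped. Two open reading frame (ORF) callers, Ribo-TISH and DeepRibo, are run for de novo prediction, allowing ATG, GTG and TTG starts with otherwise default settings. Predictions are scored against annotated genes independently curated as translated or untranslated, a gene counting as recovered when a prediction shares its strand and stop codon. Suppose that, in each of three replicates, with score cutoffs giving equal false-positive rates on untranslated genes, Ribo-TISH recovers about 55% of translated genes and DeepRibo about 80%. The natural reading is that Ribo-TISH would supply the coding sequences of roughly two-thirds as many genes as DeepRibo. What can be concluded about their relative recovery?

If Ribo-TISH supplied two-thirds as many coding sequences as DeepRibo, recoveries of 55% and 80% would be a reasonable outcome, since their ratio is 0.69. Agreement across three replicates argues against chance, and matched false-positive rates rule out a simply more permissive cutoff.

Micrococcal nuclease cuts with sequence bias and blurs the triplet periodicity on which Ribo-TISH relies. That could explain its lower recovery, but it would be a real limitation on these libraries. DeepRibo's standard training data include E. coli, which may favour it here and limits extrapolation to unfamiliar genomes.

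The same percentages could also arise with very different numbers of correct coding sequences. A shared strand and stop codon fix the reading frame and the end of a gene, but leave its beginning open. A typical gene contains many internal, in-frame ATG, GTG and TTG codons, and a short fragment starting at any of them earns the same credit as the complete sequence.

There is reason to expect this to affect the callers unequally. Without initiation-site data, Ribo-TISH has only weak frame evidence for distinguishing nested candidates, whereas DeepRibo also uses the sequence around the start, including the ribosome-binding site. Ribo-TISH could therefore hit 55% of genes while supplying truncated or ambiguous sequences for many, and DeepRibo's starts are unverified too. Replication would repeat such errors, and the false-positive matching cannot expose them because they occur within translated genes.

The supported conclusion is that Ribo-TISH detects about two-thirds as many translated genes at the stop-codon level in these libraries, while relative recovery of complete coding sequences remains unmeasured. Before making that claim, rescore each caller's top prediction per gene, requiring both the annotated start and stop.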